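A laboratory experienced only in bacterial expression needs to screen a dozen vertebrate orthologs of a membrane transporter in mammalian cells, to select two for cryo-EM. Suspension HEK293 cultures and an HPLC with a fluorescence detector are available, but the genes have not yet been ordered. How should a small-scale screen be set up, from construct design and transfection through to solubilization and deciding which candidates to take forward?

Use fluorescence-detection size-exclusion chromatography (FSEC) on GFP fusions, which reports expression and homogeneity without purification. Order codon-optimized genes cloned into pEG BacMam, which supports both transfection and later baculovirus production, with a 3C site, monomeric EGFP and a Twin-Strep or His tag. Start with C-terminal fusions unless that end is functionally important in the family. Include a known well-behaved membrane protein fusion as a control.

Grow cells at 37 °C with 8% CO2, shaking at about 125 rpm. Transfect 10 ml cultures at around 2 million cells/ml and above 95% viability, using 1 µg of low-endotoxin DNA and 3 µg of linear PEI per ml. After 12 to 20 hours, add 5 to 10 mM sodium butyrate and shift to 30 °C, which often improves folded yield. Harvest at 48 to 72 hours and freeze 1 ml pellets so that conditions can be compared on one batch.

Solubilize each pellet for an hour at 4 °C in 300 µl of 20 mM HEPES pH 7.5, 150 mM NaCl, 1% DDM, 0.2% CHS and protease inhibitors. Clear at about 100,000 × g for 30 minutes. Inject 50 to 100 µl onto a Superose 6 Increase 10/300 column at 0.5 ml/min in buffer containing 0.03% DDM, with excitation at 488 nm and emission at 510 nm.

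Favor a sharp, symmetrical peak with little void material or free GFP over sheer brightness. Retest the best four in LMNG/CHS and GDN, then heat aliquots for 10 minutes at 30 to 70 °C, with and without a known ligand, and rank by the surviving peak. Check integrity by in-gel fluorescence without boiling, which destroys GFP fluorescence and aggregates transporters.

Choose two stable, homogeneous candidates, confirm transport or binding, and check a trial purification by negative stain before scaling up. If all behave poorly, move the tag to the N-terminus, trim disordered ends and check whether a partner subunit is required. If an ortholog you want fails only on yield, retest it beside a strong expresser in a second vector with a different 5′ untranslated region, keeping the tag and Kozak sequence unchanged. A vector can limit one coding sequence far more than a related one, though how often this happens is unclear.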